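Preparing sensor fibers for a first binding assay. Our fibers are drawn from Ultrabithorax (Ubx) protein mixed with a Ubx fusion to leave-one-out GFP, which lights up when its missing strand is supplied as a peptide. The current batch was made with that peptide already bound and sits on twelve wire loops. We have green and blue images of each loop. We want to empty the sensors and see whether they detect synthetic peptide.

Keep 1.25 M NaCl present during both stripping and refolding. Dilute acid buffer expels peptide, but on neutralization, negative residues around the vacant pocket appear to stick to positive Ubx and block rebinding. Salt screens this attraction.

1. Reserve untreated loops as your brightness reference.
2. Soak the others for 10 minutes in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl to release the peptide.
3. Wash three times in 100 mM sodium phosphate, pH 8.0, with 1.25 M NaCl, so that the pocket refolds while screened. Stay within 1.0–1.25 M, because 0.5 M is too little and 1.5 M leaves high background.
4. Incubate half overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Give the rest buffer alone to reveal leftover fluorescence.
5. Normalize green signal to diameter and blue dityrosine fluorescence, then to the reference, to correct for differing amounts of protein.

The blocking mechanism is inferred and replication is limited, so confirm that peptide-treated loops outshine the buffer controls.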